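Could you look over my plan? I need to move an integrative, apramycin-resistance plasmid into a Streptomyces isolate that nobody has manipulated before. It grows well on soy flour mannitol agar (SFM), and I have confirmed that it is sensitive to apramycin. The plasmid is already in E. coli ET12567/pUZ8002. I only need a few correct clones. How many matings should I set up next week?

Add a second agar before adding replicates. SFM can support good growth yet give no exconjugants, so run casein starch agar beside it from the start. Per liter, use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. Supplement both media with 10 mM MgCl₂.

Also try the methylating donor S17-1, which can yield over tenfold more if your isolate accepts methylated DNA. Evidence across isolates is thin, so test all four combinations.

Heat spores at 50 °C for ten minutes, then pregerminate in broth at 37 °C for two hours. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors. Plate, incubate for 14–20 hours at 30 °C, and overlay with nalidixic acid and apramycin at concentrations checked against your isolate. Include plasmid-free donor controls on each agar.

Keep plates for at least ten days. Restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium, since these salts can disguise real exconjugants. Confirm both integration junctions and loss of the empty attachment site by PCR.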